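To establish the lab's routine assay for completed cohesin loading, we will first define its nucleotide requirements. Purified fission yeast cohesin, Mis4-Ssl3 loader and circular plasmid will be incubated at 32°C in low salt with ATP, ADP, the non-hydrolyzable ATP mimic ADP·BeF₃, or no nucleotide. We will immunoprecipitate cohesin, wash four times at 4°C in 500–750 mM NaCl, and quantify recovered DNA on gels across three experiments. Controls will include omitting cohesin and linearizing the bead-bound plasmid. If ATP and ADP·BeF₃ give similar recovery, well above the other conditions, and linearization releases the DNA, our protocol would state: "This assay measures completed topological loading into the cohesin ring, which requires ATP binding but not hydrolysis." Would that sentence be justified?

Your no-cohesin control covers DNA sticking to the beads, and the high-salt washes should remove ordinary electrostatic binding by cohesin or loader. Release on linearization would then argue that the plasmid is held in a closed protein compartment. It would not identify that compartment or what keeps it shut.

That matters because ADP·BeF₃ does more than stand in for unhydrolyzed ATP. It can lodge in the ATPase sites and lock the Smc heads together, stabilizing a normally transient state. With Mis4 present, head engagement clamps DNA above the heads, enclosed by the loader and nearby parts of cohesin. DNA can reach this position without having completed loading.

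Would your washes remove that intermediate? They might, but salt weakens electrostatic contacts without necessarily opening a protein enclosure, and at 4°C the trapped analog may leave very slowly. A surviving enclosure would retain a circle and let linear DNA slide out. It would also require cohesin and fail to form with ADP or no nucleotide. Every result you describe could therefore arise if ATP gives completed loading while ADP·BeF₃ gives an arrested intermediate. Similar recovery would not show that the products are the same.

The sentence would therefore not be justified. Use ATP for the routine assay and write: "This assay measures salt-resistant, linearization-sensitive retention of circular DNA by cohesin, supported by ATP or ADP·BeF₃." Before claiming completed loading without hydrolysis, test whether the analog product stays entrapped after covalent closure of the three Smc–kleisin ring interfaces and denaturation, with the ATP product alongside.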